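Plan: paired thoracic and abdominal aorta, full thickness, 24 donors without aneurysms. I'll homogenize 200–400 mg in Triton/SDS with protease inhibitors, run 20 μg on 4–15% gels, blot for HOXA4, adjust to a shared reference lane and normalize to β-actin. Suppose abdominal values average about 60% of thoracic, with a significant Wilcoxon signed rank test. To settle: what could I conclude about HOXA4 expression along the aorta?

The first question is whether extraction treats both segments alike. Triton and SDS release cellular proteins while leaving most elastin and cross-linked collagen in the pellet, and fibrous or calcified abdominal tissue may homogenize less readily. Poor disruption, however, loses β-actin along with HOXA4. A false 60% ratio would require about 40% selective loss of nuclear protein at one site, which is unlikely with thorough homogenization in SDS-containing buffer. Protease inhibitors act equally on both segments, and pairing largely matches the delay before collection.

Loading and normalization come next. Plasma protein retained in the wall counts towards the 20 μg, but it dilutes both bands together. The reference lane corrects differences between gels. For β-actin alone to create the result, its abdominal level would have to be about 1.7 times higher, which should be evident in unsaturated raw bands against a total protein stain.

Full-thickness homogenization also pools different cells. Abdominal aorta generally has a thinner media and more intimal disease, so its proportions of smooth muscle cells, fibroblasts and leukocytes can differ. This could contribute appreciably, although it affects the explanation for a tissue difference without making that difference false.

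The supported conclusion is that, in donors without aneurysms, HOXA4 protein relative to β-actin is about 40% lower in abdominal than in thoracic whole aortic wall. Two sites do not establish a continuous gradient or a role in aneurysm susceptibility, and showing lower expression per cell would require isolated layers or staining with cell markers.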